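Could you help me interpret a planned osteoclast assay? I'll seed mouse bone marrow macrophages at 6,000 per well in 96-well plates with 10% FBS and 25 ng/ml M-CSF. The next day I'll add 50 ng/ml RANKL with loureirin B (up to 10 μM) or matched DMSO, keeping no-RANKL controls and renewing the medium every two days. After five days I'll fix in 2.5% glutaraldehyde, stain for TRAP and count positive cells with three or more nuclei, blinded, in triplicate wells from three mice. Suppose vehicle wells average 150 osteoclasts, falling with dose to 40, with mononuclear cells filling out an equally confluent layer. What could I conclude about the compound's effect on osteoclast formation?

A fall from 150 to 40 osteoclasts is a reduction of about 73%, and the main question is whether the precursors failed to differentiate or simply became scarce. Loureirin B could kill them or slow their growth, and because fusion needs neighbouring cells, a sparse culture would give fewer osteoclasts.

Rough numbers help to size this. Seeding 6,000 cells on 0.32 cm² gives about 19,000 per cm². With a doubling every one to two days, the well could reach a confluent 20,000 to 50,000 cells within three to five days. By comparison, 150 osteoclasts with five to twenty nuclei each use only about 750 to 3,000 precursors. Cell loss severe enough to remove three quarters of the osteoclasts should leave visibly thin wells, whereas these remain covered with mononuclear cells available to fuse.

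Confluence does saturate, so it could conceal a modest growth delay. However, fusion occurs mainly around days three to five, when these wells should already be well populated, making such a delay an unlikely explanation for so large a drop. Renewing the medium every two days also makes exhaustion of M-CSF or RANKL unlikely.

The reasonable conclusion is that loureirin B dose-dependently inhibits RANKL-induced osteoclast formation, by about 73% at the most effective dose, without gross loss of precursors. The existing stain can suggest the stage affected: mostly TRAP-negative mononuclear cells would point to impaired early differentiation, while abundant TRAP-positive ones would point to impaired fusion. The count does not establish a molecular target or an effect on resorption.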